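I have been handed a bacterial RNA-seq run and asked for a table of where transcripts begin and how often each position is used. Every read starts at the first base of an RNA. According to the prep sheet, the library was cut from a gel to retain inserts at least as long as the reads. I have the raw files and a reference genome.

Short inserts can survive a gel cut, so about half my reads could run into 3′ adapter and fail end-to-end alignment. I'll measure that fraction first. Then I'll trim the adapter, leave the 5′ ends alone, and align. For failures, I'll match exact 5′ prefixes, dropping one base at a time until they match or reach about 14–16 nt, below which chance hits become troublesome. I'll call an insert short only if adapter follows it. My table needs counts by insert length, since short and full-length inserts may come from different loci.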